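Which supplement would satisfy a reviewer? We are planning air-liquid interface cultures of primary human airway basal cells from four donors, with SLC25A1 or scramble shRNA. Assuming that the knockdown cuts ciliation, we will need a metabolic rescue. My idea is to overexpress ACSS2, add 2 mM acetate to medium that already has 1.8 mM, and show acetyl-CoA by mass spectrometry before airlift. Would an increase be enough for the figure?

That reading comes from extracting whole basal cells, so it reports their total acetyl-CoA weeks before you can score cilia. ACSS2 will raise it, and your extra acetate will add nothing to the rise. Meanwhile, the combination leaves SLC25A1 knockdown cultures less ciliated than untreated knockdowns. An increase therefore cannot demonstrate rescue.

Supply citrate instead, and express SLC13A5 so that it can enter. Use your mass spectrometer to confirm higher intracellular citrate. Anticipate incomplete recovery with both components and none with the transporter by itself. Build the figure around each donor's ciliated area and FOXJ1 mRNA at roughly three weeks.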